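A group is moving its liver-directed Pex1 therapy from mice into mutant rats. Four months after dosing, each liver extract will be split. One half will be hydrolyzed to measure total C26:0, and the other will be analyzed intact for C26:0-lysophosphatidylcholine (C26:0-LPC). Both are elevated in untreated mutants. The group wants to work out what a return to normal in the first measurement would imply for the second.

Hydrolysis pools chains from every lipid, so the total is T = L + R, where L is C26:0-LPC and R is everything else.

Because L is tiny, ΔT ≈ ΔR. The total can therefore approach normal while ΔL = 0.

With first-order removal, steady-state L = supply / removal rate constant. Restoring hepatocyte oxidation need not change either term, since remodeling, lysophospholipases and possibly other tissues contribute.

So forecast separately: hepatic T near wild type, L near untreated. That expectation rests on one mouse model, so test each against untreated and wild-type rats.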